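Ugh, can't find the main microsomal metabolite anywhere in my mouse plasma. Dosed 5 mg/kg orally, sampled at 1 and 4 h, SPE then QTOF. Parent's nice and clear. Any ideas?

My best bet is that it forms but is conjugated or excreted too quickly to build up in plasma. Microsomes with only NADPH miss conjugation, so their main product often barely circulates. Rule out your SPE first, though, since a clear parent peak says little about recovery of a more polar metabolite.

Spike some quenched microsomal incubate into blank mouse plasma before SPE and into blank extract afterwards, then run both beside the same dilution in solvent. Loss only in the first means extraction or instability, while loss in both means suppression. If both look fine, including at a tenfold lower spike, look to the biology.

These are the causes I'd consider, likeliest first:

- It has been metabolized further. Search your existing data in both polarities, if acquired, for its glucuronide (+176.032), sulfate (+79.957) and further oxidation products. See whether glucuronidase/sulfatase treatment releases it.
- It was lost during SPE. Check the load and wash fractions, or simply precipitate freshly thawed plasma with three volumes of cold acetonitrile and analyze promptly without drying. If it degrades in plasma, collect on ice and process promptly. If it could be an N-hydroxymethyl metabolite, it may lose formaldehyde during workup, so see whether the N-desmethyl compound (parent minus 14.016) rises at its expense in your spiked plasma.
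- It's below detection or suppressed. Use a 10 ppm extracted ion window and targeted MS/MS, concentrate the extract, and start the gradient at 2–5% organic. Check that it isn't eluting while flow is diverted to waste.
- You missed the peak. Mice can clear metabolites well within an hour, so add 15 and 30 minute samples.
- Mice make little of it at this dose. This moves to the top if your microsomes were human or rat. Try mouse hepatocytes at about 1 µM, since high incubation concentrations can favor different pathways.

Next time, I'd sample at 0.25, 0.5, 1, 2 and 4 h, use precipitation, and collect 0–24 h urine and feces plus terminal liver. Finding it or its conjugates there would confirm that the pathway operates in vivo, even if plasma stays blank.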